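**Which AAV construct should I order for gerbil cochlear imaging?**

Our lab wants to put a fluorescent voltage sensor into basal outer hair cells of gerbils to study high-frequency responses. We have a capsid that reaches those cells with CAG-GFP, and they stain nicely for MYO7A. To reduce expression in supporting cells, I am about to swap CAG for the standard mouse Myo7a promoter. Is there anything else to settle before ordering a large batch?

**Best answer:** Choose another promoter. In mice, that fragment follows just the canonical isoform and is practically off in basal outer hair cells. They still stain because antibodies also detect other isoforms, probably from a second start site. Viral versions are inconsistent, and the mouse pattern may not carry over exactly to gerbils. Keep CAG, or pilot Myo15 or Pou4f3 elements alongside it for specificity. Before scaling up, image each turn identically at your recording age, and score the positive fraction and sensor/MYO6 ratio specifically in outer hair cells.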